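Living systems turn over and compensate, so the early effect of a treatment may be gone when it is measured. Consider deleting an essential gene in mouse sperm precursors. The protein disappears within days, but the affected cells then die, probably without replacement. Late samples mainly contain cells that escaped deletion, and look misleadingly normal. Any delayed measurement risks describing the aftermath instead of the effect.

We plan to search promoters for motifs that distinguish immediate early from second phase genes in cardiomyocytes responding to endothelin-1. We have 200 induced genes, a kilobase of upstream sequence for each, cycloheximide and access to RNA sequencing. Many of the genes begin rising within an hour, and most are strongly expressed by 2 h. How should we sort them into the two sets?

Sorting depends on catching a treatment's effect while the response is moving, and recovery makes affected and unaffected cases alike. Cycloheximide takes the place of the deletion, and restored RNA levels that of the normal-looking tissue. The recovery probably comes from stress kinases and absent feedback repressors, rather than selective cell death, so we must follow RNA instead of counting survivors. Late sorting would contaminate the immediate early set and dilute its motifs.

A gene cannot enter that set on 2 h resistance alone, even if cycloheximide by itself has little effect.

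1. Find each gene's first rise using 0.5, 1, 2 and 4 h of stimulation.
2. At that time and later, compare untreated, endothelin-only, cycloheximide-only and combined cultures, adding 20 μM inhibitor 10 minutes early.
3. Assign genes consistently inhibited by less than 20% to the immediate early set.
4. Assign those above 80%, with no inhibitor-only effect, to clear second phase.
5. Label those inhibited by 20–80% early as probable second phase, even if they catch up.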